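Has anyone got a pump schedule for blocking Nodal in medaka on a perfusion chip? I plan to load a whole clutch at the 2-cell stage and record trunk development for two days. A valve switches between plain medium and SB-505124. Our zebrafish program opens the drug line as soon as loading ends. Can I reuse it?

Add a delay first. Medaka that meet a Nodal inhibitor before blastula can break apart, so that program puts your clutch at risk. Why this happens is unclear, and the little evidence available covers one strain. If you need an earlier switch, test a few embryos at both times with solvent controls. For trunk development, perfuse plain medium at 28 °C until you see stage 11 blastulae, then open the drug line, trying the plate dose of 7.5 µM first, and score at about 45 hours after fertilization.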